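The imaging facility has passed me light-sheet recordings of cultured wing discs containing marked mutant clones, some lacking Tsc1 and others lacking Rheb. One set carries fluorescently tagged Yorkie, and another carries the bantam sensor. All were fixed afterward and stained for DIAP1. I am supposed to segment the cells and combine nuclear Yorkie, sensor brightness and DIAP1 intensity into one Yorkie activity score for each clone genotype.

Before writing code, I should consider what these clones do. Losing Tsc1 raises TOR activity, which can deplete DIAP1 and weaken bantam while Yorkie carries on normally. Losing Rheb lowers TOR activity, which can leave pouch nuclei rich in less phosphorylated Yorkie even as enhancer binding and transcription decline. My score could invent inhibition in the first genotype and get the sign wrong in the second. Better segmentation would fix neither error.

I will request the same clones carrying fj-lacZ, ex-lacZ or a minimal Yorkie-responsive diap1 reporter, plus Yorkie-knockdown clones to verify that my pipeline detects a decrease. For each reporter, I will divide background-subtracted clone intensity by that of neighboring wild-type tissue, keeping pouch and hinge separate. Those ratios will be my activity measure, and the three original signals will be listed under their own names.

If they conflict, I will ask for Yorkie chromatin immunoprecipitation from uniformly manipulated discs, controlled with IgG, an unrelated locus and knockdown. These TOR effects have not been widely tested, so I want them checked in our cultures.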